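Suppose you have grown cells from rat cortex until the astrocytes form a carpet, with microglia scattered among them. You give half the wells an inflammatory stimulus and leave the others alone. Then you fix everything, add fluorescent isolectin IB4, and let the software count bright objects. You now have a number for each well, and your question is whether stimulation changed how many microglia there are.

Think about what makes an object bright. IB4 lights up round, activated microglia, while branched ones can be barely brighter than the carpet. Your controls therefore lose the most cells from the count, and mere rounding can pass for a severalfold expansion. So stain every well for Iba1 or CD11b, which label both shapes, and count each nucleus inside a positive cell body. Keep the lectin for the round subset. The evidence here is qualitative, so double-stain your own controls and see how many antibody-positive cells the lectin misses.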